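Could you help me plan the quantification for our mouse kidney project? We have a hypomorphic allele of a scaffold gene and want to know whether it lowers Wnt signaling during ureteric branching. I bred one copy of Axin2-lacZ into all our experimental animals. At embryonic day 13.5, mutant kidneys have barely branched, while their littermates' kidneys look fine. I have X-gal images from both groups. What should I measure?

A reporter that healthy embryos tolerate can still worsen a hypomorph, and yours disables one copy of a Wnt feedback inhibitor. Whether it modifies your phenotype, in either direction, needs testing. Breed wild-type and mutant littermates with and without Axin2-lacZ, and count ureteric tips by antibody staining. If the mutation's effect differs between carriers and noncarriers, treat that chromosome as a modifier. Define the branching defect and measure endogenous Wnt target transcripts in noncarriers. Trust X-gal only if both mutant groups are equally affected and could still get worse.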